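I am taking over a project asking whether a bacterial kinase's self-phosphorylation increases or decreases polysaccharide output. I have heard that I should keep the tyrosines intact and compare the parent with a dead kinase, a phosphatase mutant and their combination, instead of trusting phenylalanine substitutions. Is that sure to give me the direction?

For VpsO in at least one Vibrio cholerae strain, yes. The dead kinase raises output, phosphatase loss lowers it, and the dead kinase overrides the phosphatase deletion's colony defect. Phosphorylation inhibits production overall, although certain phenylalanine mutants lower output and suggest the opposite.

For another kinase, I cannot assume that direction or that reversal, but this remains my default comparison. It will not identify individual sites. I will use all four strains, measure polysaccharide and kinase protein directly, and confirm that phosphotyrosine disappears in the double mutant.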